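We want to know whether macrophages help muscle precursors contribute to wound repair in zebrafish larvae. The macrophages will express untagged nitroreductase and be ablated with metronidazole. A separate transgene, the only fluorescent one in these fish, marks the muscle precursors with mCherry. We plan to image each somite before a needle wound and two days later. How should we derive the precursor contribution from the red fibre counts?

A hasty correction for ablation would risk subtracting real fusion events. Write the final count as R = B + F + T, where B is fibres already red, F is fibres newly labelled by precursor fusion, and T is transiently labelled fibres. We assume that the B fibres stay red. The term T arises when muscle is wounded after ablating precursors that themselves carry red-tagged nitroreductase. Here the dying macrophages have no red protein to pass on, so T drops out and F = R − B. Count newly red fibres as usual, and compare ablated with vehicle larvae.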